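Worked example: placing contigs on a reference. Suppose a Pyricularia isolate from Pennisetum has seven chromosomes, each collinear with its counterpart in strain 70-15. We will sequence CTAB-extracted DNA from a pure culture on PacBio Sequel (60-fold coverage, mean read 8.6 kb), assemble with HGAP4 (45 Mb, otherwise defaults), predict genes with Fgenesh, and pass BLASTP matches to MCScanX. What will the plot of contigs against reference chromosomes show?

Each substantial contig will align along a single reference chromosome, with its genes in the same order, and together the contigs will cover most of all seven. Some will appear reversed because contig orientation is arbitrary.

MCScanX links runs of matching genes, so collinear chromosomes give long, continuous blocks, with gaps mainly in repetitive, gene-poor regions. Could HGAP4 join two chromosomes and mimic a fusion? That would require a shared repeat that the reads failed to resolve. At 60-fold coverage and a mean length of 8.6 kb, many reads span individual transposons, and longer repeats usually just end a contig. A false fusion is therefore unlikely, although a chromosome may be split among several contigs.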